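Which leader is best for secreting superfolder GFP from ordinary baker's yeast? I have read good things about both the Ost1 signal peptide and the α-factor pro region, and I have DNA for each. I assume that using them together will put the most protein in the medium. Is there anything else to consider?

Use Ost1 alone, fused directly with its cleavage site preserved. The pro region mainly rescues this GFP's posttranslational entry into the endoplasmic reticulum, a problem cotranslational Ost1 avoids. The hybrid leaves that compartment faster and works well in Pichia pastoris, but wild-type S. cerevisiae secretes less of it, losing more to the vacuole through Vps10.

Reports are mixed, and other proteins, even fluorescent ones, rank leaders differently. Check yours by blotting cells and medium for Ost1 alone, the hybrid and the complete α-factor leader, comparing yield and product size.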